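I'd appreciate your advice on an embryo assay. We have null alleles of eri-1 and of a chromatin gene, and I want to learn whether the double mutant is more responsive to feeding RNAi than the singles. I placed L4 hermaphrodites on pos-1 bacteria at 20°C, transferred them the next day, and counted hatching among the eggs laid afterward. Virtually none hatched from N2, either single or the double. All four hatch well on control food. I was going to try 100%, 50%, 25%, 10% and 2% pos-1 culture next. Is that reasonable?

Your N2 embryos all die, which shows that this clone is potent without any sensitizing mutation. Your wide series is the right pilot.

Broad steps cause trouble with clones that work poorly in wild type. A hypersensitive mutant may then barely pass the phenotypic threshold, and its response can disappear before the food reaches half strength. Your clone already takes wild type past that threshold, so the sensitive strains may need much greater dilution. Go ahead as planned.

1. Grow pos-1 and empty-vector bacteria in parallel and adjust them to the same density. For 1 mL of each mixture, use 1,000, 500, 250, 100 or 20 µL of pos-1 culture and make up the remainder with vector culture.
2. Titrate on both singles, since you do not yet know which is more sensitive. Include the double if you can. Keep the mothers' age, feeding time and laying period constant.
3. Find the strongest mixture giving roughly 5–20% dead embryos in the more sensitive single. You are testing for an increase, so a low starting level serves you well.
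4. If lethality is still high at 2%, continue downward. If it falls from high to nothing across one interval, add mixtures inside that interval or try its weaker end on the double. The position depends on your induction conditions, so I cannot predict it.
5. At the chosen dose, compare the double with both singles and N2 on one plate batch at 20°C. Include vector-only plates for each genotype to measure background lethality. Should all strains land near zero or near 100%, shift the dose.
6. Check any enhancement with a second clone that is naturally weak, such as myo-2.

Because both of your alleles are null, a double that responds more than either single on both clones would support the genes acting in separate pathways.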